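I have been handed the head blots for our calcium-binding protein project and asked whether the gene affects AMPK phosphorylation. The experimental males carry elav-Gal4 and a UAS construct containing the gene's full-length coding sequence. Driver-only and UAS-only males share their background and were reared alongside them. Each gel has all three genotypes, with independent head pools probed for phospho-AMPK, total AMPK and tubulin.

Do I need another control? When neurons express an RNAi hairpin, head phospho-AMPK can rise even without a fly target, and the reference must then be a driven non-targeting hairpin. But this construct expresses a protein. Nothing here induces RNAi, so that control has no job to do, and the two parental genotypes are appropriate.

I will calculate phospho-AMPK over total AMPK for each pool, check loading with tubulin, and compare the overexpressing flies with both controls, allowing for gel. Then I will report the fold changes with confidence intervals.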